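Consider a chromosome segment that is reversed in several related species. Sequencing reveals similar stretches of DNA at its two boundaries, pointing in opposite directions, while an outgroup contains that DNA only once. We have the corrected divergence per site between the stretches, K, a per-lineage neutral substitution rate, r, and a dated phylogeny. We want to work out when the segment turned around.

Copies begin diverging when they are duplicated, whenever inversion follows. Suppose they arise after the outgroup splits, spend time w in tandem, and are separated by an inversion t years ago. Then K = 2r(t + w), so K/(2r) overshoots t by w.

Staggered breaks give the same layout with w = 0, but breaks between existing duplicates are too common to assume this. Barring gene conversion, K/(2r) is therefore an approximate ceiling, unless shared intergenic sequence or gene fragments support simultaneous origin. Locate t between the carriers' common ancestor and their separation from the closest noncarriers.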